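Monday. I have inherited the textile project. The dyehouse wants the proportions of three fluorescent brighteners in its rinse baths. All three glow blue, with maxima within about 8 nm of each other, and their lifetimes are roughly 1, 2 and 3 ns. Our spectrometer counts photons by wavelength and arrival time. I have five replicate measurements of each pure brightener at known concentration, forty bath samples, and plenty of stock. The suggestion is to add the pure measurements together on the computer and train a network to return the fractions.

My first instinct is to divide each matrix by its maximum, but that keeps the small spectral differences. These scale whole decays, so the network will probably lean on them. Real baths never quite equal summed references, and a slight spectral mismatch would be read as composition. I could be off by ten points or more, or lose a minor brightener altogether, while synthetic validation looked excellent.

What matters most, then, is to scale every wavelength's decay to the same height and discard the dim channels, so that the network has to use decay shape.

1. I'll confirm that the references were measured in blank bath liquid, and repeat them if not, because solvent changes both brightness and lifetime.
2. I'll subtract background and crop each decay from its peak.
3. Dividing each reference by its concentration, at matched exposure, gives P_k. Relative brightness stays in, so my labels are concentration fractions.
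4. I'll build M = Σ f_k P_k over all compositions, combining different replicates. Mixing must precede channel scaling, or the labels will be wrong.
5. I'll fix one mask, cutting wavelengths where fitted lifetimes scatter widely between replicates. Scaling those would only magnify noise.
6. For each matrix, I'll fit a smooth polynomial A(λ) through its channel maxima and compute X(λ,t) = M(λ,t)/A(λ). Every decay should start near 1.
7. I'll flatten X and train, then give the baths identical preprocessing.

The evidence for this recipe is thin and doesn't separate the benefit of scaling from that of masking, so I need my own test. I'll pipette known blends and compare both normalizations, watching for vanishing components. Overlaying their spectra and per-channel lifetimes on the synthetic equivalents will show which dimension carries over. Brightness-corrected lifetime phasors can give a second opinion. The dyehouse gets the error from those real blends.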